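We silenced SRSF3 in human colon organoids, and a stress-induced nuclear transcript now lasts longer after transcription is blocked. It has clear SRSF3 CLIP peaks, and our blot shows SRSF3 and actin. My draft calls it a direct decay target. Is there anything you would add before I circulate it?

Add RBM7, ZCCHC8 and MTR4 to that blot, comparing silenced organoids with serial dilutions of control lysate. These proteins form NEXT, which feeds nuclear RNAs to the exosome, and they decline when SRSF3 is knocked down in HeLa. Your blot will show whether organoids do the same. Such a loss could prolong your transcript's life regardless of its CLIP peaks.

If they hold steady, that explanation becomes less likely. If they drop, or you cannot measure them, write: "SRSF3 promotes turnover of this transcript, although stabilization may reflect loss of NEXT."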